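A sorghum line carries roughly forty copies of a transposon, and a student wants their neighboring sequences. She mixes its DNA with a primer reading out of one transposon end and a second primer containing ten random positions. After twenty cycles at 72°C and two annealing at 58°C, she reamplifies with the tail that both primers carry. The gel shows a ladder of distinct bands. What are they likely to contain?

Follow how a molecule acquires two tailed ends.

During the hot cycles, essentially only the transposon primer works. T ends copied for L cycles yield T × L strands, here 40 × 20 = 800, each with one tail.

On cooling, the random primer takes at a given site with probability p. This should be small, since 0.5 µM divided among a million variants is 0.5 pM each, although partial matches contribute. One event completes a junction, giving J ≈ TLp.

Each of N unrelated site pairs requires two events, giving B ≈ Np². Tail amplification roughly preserves the ratio, so:

J/B ≈ TL/(Np).

Suppose N is 80,000. Comparing sites alone predicts a hundredfold excess of background, but that silently sets p to one. Junctions actually break even at p = 0.01 and lead tenfold at 0.001.

She should therefore expect junctions, provided she uses one to three cool cycles and never more than five. Additional ones let background build up.

This mechanism is inferred and p is unmeasured. She should check that neither primer alone yields bands, and that cloned products contain transposon sequence past the primer.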